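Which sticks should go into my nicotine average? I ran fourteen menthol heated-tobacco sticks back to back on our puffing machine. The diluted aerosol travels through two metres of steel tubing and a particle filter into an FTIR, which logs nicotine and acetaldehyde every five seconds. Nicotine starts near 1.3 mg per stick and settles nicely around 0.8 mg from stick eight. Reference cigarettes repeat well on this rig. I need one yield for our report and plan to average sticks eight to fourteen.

Best answer: Use the first few, provided the path started clean. Your plateau probably underestimates the yield. Heated-tobacco condensate can build up in the tubing and filter, absorbing nicotine and releasing it slowly, so successive peaks come smaller and later. Cigarettes may not do this, so their repeatability doesn't validate the measurement.

For each stick, subtract acetaldehyde's peak time from nicotine's. Plot that lag and the yield against stick number. Keep sticks from number one onward, stopping before lag grows or yield falls, perhaps after three or four. A reasonable but untested cutoff is a lag increase exceeding your five-second interval, or a yield drop exceeding twice the standard deviation of replicate first sticks.

Calculate Y = Q × ∫(C − background) dt, including the tail, with total diluted flow Q and diluted mass concentration C at the same temperature and pressure.

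Then repeat in short runs, each with cleaned tubing and a new filter, confirming that the original signal and timing return. Report the mean and spread of the run averages, along with your cutoff.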